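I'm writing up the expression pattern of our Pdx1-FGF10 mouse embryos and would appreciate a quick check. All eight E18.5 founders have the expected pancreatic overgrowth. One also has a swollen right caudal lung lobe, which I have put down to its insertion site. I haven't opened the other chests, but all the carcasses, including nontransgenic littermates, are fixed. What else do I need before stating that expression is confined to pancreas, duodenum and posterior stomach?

Open the other seven chests first. That swollen lobe fits an effect of the construct itself, which can be expected to deform the lungs of around half of founders. That figure is approximate, so make your own count.

The usual description of Pdx1 omits a weak, short-lived phase in embryonic lung. FGF10 seems to hold those cells in their early state, leaving a lasting local source of growth factor.

Photograph all five lobes from each founder beside nontransgenic lungs, checking size and the spacing of terminal branches. Then section every lobe, however normal it looks, and score each separately. One abnormal lobe can sit among four ordinary ones.

Hybridize several levels with a transgene-specific probe to catch small producing clusters. Add transgene-specific RT-PCR if your fixed material yields usable RNA. Co-stain for FGF10 and PDX1, since PDX1 remaining at E18.5 would support, though not prove, progenitor maintenance.

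If lung expression recurs in independent founders, attribute it to the construct. Either way, name the organs you tested and leave out "confined."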